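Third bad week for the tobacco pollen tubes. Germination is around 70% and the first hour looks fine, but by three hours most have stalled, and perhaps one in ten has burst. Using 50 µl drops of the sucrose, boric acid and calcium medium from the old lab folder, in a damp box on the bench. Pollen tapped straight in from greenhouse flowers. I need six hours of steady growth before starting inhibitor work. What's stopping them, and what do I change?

My best bet is that the medium supports germination but not sustained growth, since unbuffered drops drift in pH and tubes often grow poorly in sucrose alone.

1. Make fresh medium with 0.01% boric acid, 1 mM calcium chloride, 1 mM potassium chloride, 0.8 mM magnesium sulfate and 15 mM MES, pH 5.9. Compare 10% sucrose against 5% sucrose plus 12.5% PEG 6000, which usually reduces bursting.
2. Crowded drops can run short of oxygen. Suspend pollen at about 0.5 mg/ml and spread it thinly.
3. Bench temperature and evaporation vary, so seal the box and incubate at 25°C.

Run both media beside your old one at two pollen densities, using pooled, freshly opened anthers, and measure hourly. If everything stalls, try flowers from plants spared heat and spraying.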